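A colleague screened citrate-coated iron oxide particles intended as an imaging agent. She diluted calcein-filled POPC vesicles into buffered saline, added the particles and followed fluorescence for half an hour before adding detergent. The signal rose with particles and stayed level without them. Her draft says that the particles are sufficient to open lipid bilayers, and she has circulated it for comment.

The word "sufficient" goes beyond her data, because every sample contained salt. Citrate-stabilised gold can release dye in saline while leaving vesicles sealed in low salt, and a level saline blank misses that joint effect. Whether iron oxide behaves likewise needs testing. She should replace NaCl with sucrose at equal osmolarity, keep the buffer, pH, vesicles and dose unchanged, and run both media with and without particles. Release confined to saline should be called salt-dependent. Until then, her sentence should end with "in buffered saline".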